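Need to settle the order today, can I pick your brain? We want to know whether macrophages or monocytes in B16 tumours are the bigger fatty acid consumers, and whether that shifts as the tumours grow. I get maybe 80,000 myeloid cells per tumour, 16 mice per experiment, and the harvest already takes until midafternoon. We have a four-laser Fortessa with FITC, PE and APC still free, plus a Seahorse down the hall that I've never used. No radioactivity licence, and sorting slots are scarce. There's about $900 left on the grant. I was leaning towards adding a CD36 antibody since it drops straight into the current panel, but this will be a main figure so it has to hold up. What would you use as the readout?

Order BODIPY FL C16 and measure uptake by flow. It fits your FITC channel, needs no sorting and should leave money over. CD36 alone won't carry the figure because a cold surface stain can rank subsets backwards for uptake, possibly by missing receptor held inside the cell. That happens with resting peritoneal macrophages, though it may not in B16. Seahorse would need more purified cells than you get.

- Incubate the digest with about 1 µM probe in serum-free medium with 0.1% fatty acid-free BSA for 15 minutes at 37°C. Pilot 5 to 30 minutes to find the linear range.
- Stop with cold BSA buffer, stain on ice with a viability dye and acquire unfixed. Done in a plate, this adds about half an hour.
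- Include ice and no-probe controls, pooled by stage if necessary. Subtract background for each subset, since macrophages are larger and more autofluorescent.
- Stagger implantation so early and late tumours are harvested together, and compare subsets within each mouse.

Report per-cell uptake alongside cell numbers, because the greedier population may not be the bigger overall sink. Spend the remainder on CD36-APC as supporting data, leaving PE empty to avoid probe spillover. In the pilot, compare each subset's background-subtracted CD36 in warmed and ice-held wells without probe. A rise on warming suggests the cold stain understates it. If CD36 and the probe disagree, go with the probe.

Call the result uptake, as it doesn't show oxidation. If reviewers want it in the tumour itself, inject the probe intravenously in a small cohort. If they want oxidation, save a sorting slot for pooled Seahorse samples.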